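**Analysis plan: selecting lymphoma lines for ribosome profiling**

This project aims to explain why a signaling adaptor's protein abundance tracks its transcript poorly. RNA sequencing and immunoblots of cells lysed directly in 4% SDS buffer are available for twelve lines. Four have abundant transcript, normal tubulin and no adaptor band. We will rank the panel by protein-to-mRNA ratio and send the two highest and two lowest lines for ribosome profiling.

Compare lysis with and without 300 mM NaCl before calculating any ratio. SDS alone may recover a target incompletely despite uniform tubulin, creating false zeros that would determine which lines are profiled.

Equal pellets from the four blank lines and one expresser will receive either buffer at 50 µL per million cells, followed by identical sonication and heating. Equal cell equivalents will share a blot, and whole, unsaturated bands will be normalized to tubulin. The benefit is known only qualitatively, for RGC-32, so no correction factor will be assumed.

If salt reproducibly increases a band verified by knockdown, all twelve lines will be remeasured with it, since positive lines may also be underestimated. Salt titration and re-extraction of insoluble material will check for residual losses. Otherwise, the original measurements will stand. Remaining blanks will be recorded as below detection and never as zero.

Before profiling, low-ratio lines will undergo proteasome inhibition and cycloheximide chases in the selected buffer, with MYC controls and viable cells. Lines with scarce, stable protein that does not accumulate will take priority.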